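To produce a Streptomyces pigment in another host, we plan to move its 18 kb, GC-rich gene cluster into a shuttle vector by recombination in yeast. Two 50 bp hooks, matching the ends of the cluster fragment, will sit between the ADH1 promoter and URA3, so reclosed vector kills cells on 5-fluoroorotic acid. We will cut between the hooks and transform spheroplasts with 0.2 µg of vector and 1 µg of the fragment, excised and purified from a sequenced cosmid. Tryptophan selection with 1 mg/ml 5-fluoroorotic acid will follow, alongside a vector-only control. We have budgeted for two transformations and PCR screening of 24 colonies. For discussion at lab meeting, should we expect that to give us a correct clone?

A positive PCR from a colony on the selective plate is several steps removed from an intact cluster. The colony shows that the tryptophan marker is present and URA3 is probably not being expressed, which could reflect either capture or a damaged vector. So the main question is whether real captures will be common enough among the survivors.

Is there enough target DNA? At about 650 daltons per base pair, 18 kb weighs roughly 12 million daltons, so 1 µg is about 85 femtomoles, or fifty billion molecules. For a vector of around 10 kb, 0.2 µg would be about 30 femtomoles. The fragment is therefore in modest excess, and essentially every insert molecule is the right one. That is far more favourable than fishing a cluster out of genomic DNA.

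Will the hooks work with such GC-rich material? Fifty base pairs is enough for yeast recombination, and the matching sequences lie at free fragment ends, where they are most effective. High GC content does not prevent capture at this modest size. Internal repeats could cause deletions, but nothing described suggests them, and the sequenced cosmid makes the starting material dependable.

Could empty vector swamp the screen? Uncut or cleanly reclosed vector expresses URA3 and is killed at this standard dose of 5-fluoroorotic acid. Imprecise end joining can disrupt expression and let some through, but yeast strongly favours homologous repair when matching ends are available. The vector-only plate will show the size of that background.

Are 24 colonies enough, then? Even if just one survivor in five were correct, the chance of missing every time would be 0.8 to the power of 24, or about half a percent. At one in ten, the chance of success is still 92 percent. Two transformations also give some cover against an inefficient attempt.

I would tell the lab meeting that a correct clone is very likely within this budget, and that we should go ahead as planned.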